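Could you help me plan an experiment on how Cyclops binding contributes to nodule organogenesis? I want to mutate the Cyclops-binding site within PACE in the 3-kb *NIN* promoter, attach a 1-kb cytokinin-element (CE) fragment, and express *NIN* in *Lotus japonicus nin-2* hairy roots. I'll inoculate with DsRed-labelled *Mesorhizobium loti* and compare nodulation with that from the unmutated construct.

Switch both constructs to the 5-kb CE region: the 472-bp core, 2,399 bp upstream and 2,231 bp downstream. Your 1-kb piece rescues, but mutating PACE or its Cyclops site can then apparently prevent nodule formation, with only photographs, not total counts, to show it. With 5 kb, nodules form despite mutated PACE, so trimming could mislead you.

Transform both constructs together. At 21 days after inoculation, count total and fluorescent nodules separately, checking infection in sections. Judge organogenesis from the totals, and if nodules form, conclude that it can proceed without the site.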